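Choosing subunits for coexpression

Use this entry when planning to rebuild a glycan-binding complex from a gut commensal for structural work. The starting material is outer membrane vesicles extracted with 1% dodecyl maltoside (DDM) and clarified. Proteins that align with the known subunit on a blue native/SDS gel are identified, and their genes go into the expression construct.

Loading clarified extract directly is customary, but smearing, possibly from lipid, can hide subunits and leave your construct incomplete.

1. Retain some extract as a control, because evidence for washing is limited.
2. Add nine volumes of cold native buffer containing 0.5% DDM to the rest, which dilutes lipid while keeping complexes soluble.
3. Reconcentrate to the initial volume on a 100 kDa ultrafilter, which retains complexes with little detergent buildup.
4. Add dye and run both samples at equal protein loads to check the benefit.
5. Select genes from compact, aligned spots, since streaks overlap by chance.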